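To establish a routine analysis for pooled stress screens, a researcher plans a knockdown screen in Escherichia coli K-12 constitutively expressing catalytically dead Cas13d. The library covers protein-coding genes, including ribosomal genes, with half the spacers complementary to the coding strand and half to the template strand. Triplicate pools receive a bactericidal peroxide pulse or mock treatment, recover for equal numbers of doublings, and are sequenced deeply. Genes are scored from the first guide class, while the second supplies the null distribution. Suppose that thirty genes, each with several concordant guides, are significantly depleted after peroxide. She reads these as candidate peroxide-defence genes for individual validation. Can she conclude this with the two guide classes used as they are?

The first issue is what each guide class binds. Cas13d recognises RNA, and an mRNA has the sequence of the coding strand. Spacers complementary to the coding strand therefore pair with the message and can impede translation. Spacers complementary to the template strand match the message and cannot pair with it. Since dCas13d does not target double-stranded DNA, they also cannot block transcription as dCas9 guides might. The classes are correctly assigned.

The null guides could still bind antisense transcripts or partially matched messages. Antisense RNA is generally much scarcer than mRNA, however, and scattered effects within half a library would mainly broaden the null, making the test more conservative. Off-target binding by scoring guides depends on the individual spacer, so it is a poor explanation for several guides agreeing on one gene.

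The protein itself imposes an expression burden, but both classes and both treatments share it. Its inactive nuclease domains also remove the collateral RNA cleavage that would otherwise penalise only cells whose guides find a target.

Targeting guides can slow growth regardless of stress, particularly those against ribosomal genes, whereas null guides mostly will not. This would create false hits if the peroxide pools had to grow through extra generations to replace killed cells. Here both arms recover for equal numbers of doublings, so ordinary growth costs should cancel in the comparison. Slow growth may also protect against killing, but that would produce enrichment rather than depletion. A knockdown that specifically delays recovery from damage is a legitimate candidate.

Killing also creates a bottleneck, which deep sequencing cannot undo. The null guides pass through the same bottleneck and so register its noise, while chance loss is unlikely to recur across several guides and triplicate pools.

Finally, blocking translation can reduce expression of neighbouring genes in an operon through translational coupling, premature termination or message decay. Concordant guides would share this effect, so some hits may owe their phenotype to a neighbour. That would limit a claim of proven gene function, but resolving it is the purpose of the individual validation already planned.

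She can therefore use the two guide classes as they are and treat the thirty genes as candidate peroxide-defence genes.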